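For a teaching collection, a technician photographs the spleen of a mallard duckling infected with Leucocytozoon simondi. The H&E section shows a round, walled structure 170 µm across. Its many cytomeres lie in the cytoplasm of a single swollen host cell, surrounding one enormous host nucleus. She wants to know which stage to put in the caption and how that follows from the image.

Caption it as a megalomeront. As this stage grows, it enlarges one host cell and turns that cell's nucleus into a central body. A section through the nucleus therefore shows cytomeres around it, all within one cell. Small meronts packed into a vessel can produce a similarly large, walled profile, which is why structures lacking a central body need actin staining and a search for vascular anatomy. Such packing cannot produce one shared host cell with a giant nucleus. Her photograph shows exactly that cell, so routine H&E identification is sufficient.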